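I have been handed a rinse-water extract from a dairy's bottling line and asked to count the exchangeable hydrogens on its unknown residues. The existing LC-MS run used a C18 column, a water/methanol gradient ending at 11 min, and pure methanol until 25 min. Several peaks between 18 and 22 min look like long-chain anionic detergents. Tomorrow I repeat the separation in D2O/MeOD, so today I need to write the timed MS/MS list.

My instinct is to copy the retention times, but those detergents elute in the methanol hold. In deuterated eluents, surfactants with a polar head and long apolar tail can leave up to about ten minutes earlier, bunching into sharper peaks near the gradient's end. Copied windows would miss them. I'll acquire and match from 9 min to beyond each original time, since some may stay put, and look first at 11–14 min. The evidence covers only one column type, so I'll run a late surfactant standard in both eluents before narrowing anything.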